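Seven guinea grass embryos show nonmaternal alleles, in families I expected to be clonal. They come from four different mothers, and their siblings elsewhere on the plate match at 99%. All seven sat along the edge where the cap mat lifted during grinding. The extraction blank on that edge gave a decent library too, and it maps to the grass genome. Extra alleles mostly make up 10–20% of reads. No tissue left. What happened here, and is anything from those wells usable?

This is almost certainly cross-contamination during grinding. The lifted mat, grass DNA in the blank and low allele fractions all point to material moving between wells. True sexual offspring should carry new alleles at about 25% or more in a tetraploid, and would not cluster along one edge.

The reads may still support a qualified call:

1. Compare the extra alleles with the blank and neighboring wells. A match to a neighbor at a consistent mixture fraction identifies the source, although several wells may have contributed.
2. Check for loss of maternal alleles at well-covered heterozygous sites. A contaminated clone keeps them all, whereas an embryo from a reduced egg loses some. Use sites where the contaminant cannot supply the missing allele.
3. If all maternal alleles remain and contamination explains the extras, score the embryo as probably clonal. Otherwise leave it unresolved, since fertilization of an unreduced egg can also add alleles at around 20%.

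I would exclude all seven from the main apomixis estimate and report whether including them changes it. Apply that exclusion to every well under the lifted edge, because contamination between siblings can be invisible.

New libraries from these extracts would carry the same mixture, so replace them with other seeds from those mothers if you need the numbers. Next time, grind in individually capped tubes and spin down before opening.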